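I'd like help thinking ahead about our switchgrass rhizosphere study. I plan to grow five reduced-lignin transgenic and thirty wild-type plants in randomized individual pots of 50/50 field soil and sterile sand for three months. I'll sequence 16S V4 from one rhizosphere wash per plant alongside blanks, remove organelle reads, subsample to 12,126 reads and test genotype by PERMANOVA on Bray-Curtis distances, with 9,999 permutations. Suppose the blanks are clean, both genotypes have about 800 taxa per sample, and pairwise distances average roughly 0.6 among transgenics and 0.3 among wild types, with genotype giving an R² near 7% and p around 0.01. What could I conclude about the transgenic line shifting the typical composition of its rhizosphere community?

Your five transgenics are twice as far from one another as your thirty wild types are. When the smaller group is the more variable one, PERMANOVA gives too many small p-values, because that group's centroid wanders further by chance than shuffled labels predict.

Here that could account for the whole result. Taking variance as roughly half the squared pairwise distance gives 0.18 and 0.045. With identical true centroids, the expected between-group sum of squares is about (5 × 30/35) × (0.18/5 + 0.045/30), or 0.16, against a within-group sum of about 2.0. That is an R² near 7% with no shift at all.

You therefore couldn't conclude that typical composition had changed, although a shift remains possible. What the data would suggest is that transgenic rhizospheres vary more from plant to plant. Check that with PERMDISP, using the small-sample bias correction, and see whether one or two pots drive it. To test for a shift, grow more transgenics, ideally in balanced numbers, and use a PERMANOVA modified for unequal dispersions.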